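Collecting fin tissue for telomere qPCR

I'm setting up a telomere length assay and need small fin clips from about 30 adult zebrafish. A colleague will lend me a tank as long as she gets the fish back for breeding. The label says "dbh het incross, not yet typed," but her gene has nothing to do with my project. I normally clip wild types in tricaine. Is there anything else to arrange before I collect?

Her gene matters for your anesthetic. Roughly a quarter of that tank should be dbh homozygotes. If the allele is a null, those adults often die after the regular 0.16 mg/ml tricaine, whatever the tissue is for. They survive 0.08 mg/ml, and since they look like their tankmates, every borrowed fish needs that dose from the beginning. Switching after a bad recovery may already have cost her a mutant.

Dilute 7 ml of buffered 4 mg/ml stock with 343 ml of system water. Take fish individually, and sample once balance and the pinch reflex are gone but breathing remains regular. Give slow ones time without adding drug. Skip any that stay reactive and consult your vet. Recover each in clean system water, watch until it swims well, and check again later that day and the morning after.

This figure is just one lab's working dose, so note recovery times and save any casualties for genotyping. It doesn't establish a dose for longer procedures. Tell your colleague, too, that homozygotes sometimes die around mating, which makes heterozygotes her safer breeders.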